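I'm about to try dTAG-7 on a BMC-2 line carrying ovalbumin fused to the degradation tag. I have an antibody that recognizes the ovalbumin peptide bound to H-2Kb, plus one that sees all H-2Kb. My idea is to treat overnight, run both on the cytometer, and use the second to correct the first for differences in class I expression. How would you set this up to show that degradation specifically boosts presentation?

Leave out the correction. In BMC-2 cells, degrading the antigen lifts total H-2Kb as well, possibly because peptide supply limits surface class I. If the complex were to triple and the total to rise by half, your ratio would show only a doubling.

Move your main harvest to two hours, too. Presentation peaks around then, and an overnight reading will underestimate it.

1. Give 1 µM dTAG-7 or 0.1% DMSO to your line, the parental line and a line expressing untagged ovalbumin. Collect several points between 30 minutes and 30 hours.
2. Stain separate aliquots for the complex, total H-2Kb and H-2Db, which doesn't present this peptide.
3. Remove background by subtracting the parental cells' complex staining.
4. Compute the degrader-dependent percentage, 100 × (1 − untreated/treated).
5. Give total H-2Kb its own graph.

For specificity, look for steady totals in parental cells, steady H-2Db in your line, and no change in the amount or presentation of untagged ovalbumin. If those hold and the complex increases, report a specific boost, even when total H-2Kb climbs with it.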